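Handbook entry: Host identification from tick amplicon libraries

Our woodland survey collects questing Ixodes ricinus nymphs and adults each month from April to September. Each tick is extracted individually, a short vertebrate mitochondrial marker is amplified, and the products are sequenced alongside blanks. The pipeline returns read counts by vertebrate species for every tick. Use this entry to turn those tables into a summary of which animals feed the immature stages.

It is tempting to call an adult's top hit its nymphal host. However, ticks digest blood inside midgut cells, where larval host DNA can survive two molts. It can turn up about as often as nymphal host DNA, sometimes alone, and sequencing cannot tell which meal supplied a molecule.

1. Amplify each extract in triplicate, because one aliquot can miss scarce template.
2. Estimate larval hosts from questing nymphs, since they have fed only once.
3. Label every adult detection "larval or nymphal meal, stage unresolved." Even a lone host may be the older meal, so calling it nymphal makes larval hosts look too important to nymphs. Neither read counts nor expected host preferences establish the stage. That takes independent evidence, such as nymphs collected from animals.
4. Keep both hosts in a mixed adult if blanks are clean and misassigned reads are excluded, because both meals may be real. Investigate more than two hosts per adult, or more than one per nymph, for contamination or interrupted feeding.
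5. Separately for each stage, divide each host's detections by all host detections, counting each host once per tick. Call these shares of detected meals, since many meals are missed. Do not adjust for blood DNA content, because DNA-rich blood is not necessarily detected better.
6. Compare detection rates and shares across months. Detection generally fades after molting, at rates that can differ by host, so seasonal shifts need not mean changed feeding.
7. Test any claim about nymphal hosts with (A − fL)/(1 − f), where A is the host's share in adults, L its share in nymphs, and f the larval fraction of adult detections. This approximates its nymphal share, assuming comparable cohorts and detectability. Vary f widely, discard values giving negative shares, and keep only conclusions that hold throughout.

The evidence for carryover is thin and labs disagree, so borrow no fixed value of f. Check your own assay on adults reared on different blood at each stage.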